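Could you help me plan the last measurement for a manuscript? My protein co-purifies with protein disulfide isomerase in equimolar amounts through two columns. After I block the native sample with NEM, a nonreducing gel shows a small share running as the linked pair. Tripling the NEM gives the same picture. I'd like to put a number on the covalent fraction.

Make the isomerase's resolving-cysteine-to-alanine mutant before committing to a number. That cysteine can apparently stay sheltered from NEM, however much you add, then break most of the links as the complex unfolds. Your equimolar recovery makes this worth checking.

Mutate each active site separately, and run the purified complexes beside wild type. Look for a large gain in a linked band of unchanged mobility. Publish your present value as a minimum, accompanied by the stoichiometry and the mutant result. The latter isn't exact occupancy either, since mutation can preserve normally brief bonds.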